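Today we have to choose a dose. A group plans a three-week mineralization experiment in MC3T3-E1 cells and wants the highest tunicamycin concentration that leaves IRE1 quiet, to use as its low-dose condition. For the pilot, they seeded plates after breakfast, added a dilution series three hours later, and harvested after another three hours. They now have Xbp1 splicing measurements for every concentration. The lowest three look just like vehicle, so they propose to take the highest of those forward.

Before we commit three weeks to that concentration, ask what it means to look like vehicle. These cells were harvested six hours after seeding. In MC3T3-E1 cells, passaging is enough to cause substantial Xbp1 splicing, and six hours is about when it crests. By twenty-four hours it is back to baseline. So the group has been looking for a small signal on top of a large, temporary one. A dose that seems silent here might activate IRE1 in settled cells, and their low-dose condition would then be mislabeled from the start.

Can we rescue the curve by subtracting vehicle? We could only if the responses added, and splicing has a ceiling. Could we skip the trypsin? That fails too, because the response tracks cells spreading on the dish, however they were lifted. Membrane tension has been suggested as the cause, but that is unproven.

The pilot has to be repeated, with the cells seeded at least a full day before the first dose. They double about daily, so start sparsely enough to finish subconfluent. Use one surface and one seeding time for the entire series, and note them. Harvest all doses together with vehicle, and include six hours of 2 mM DTT as your positive control.

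Next, amplify across the 26-nucleotide intron and compute S/(S + U), the spliced band intensity over the sum of the spliced and unspliced intensities. Look at the vehicle fraction first. It should match a subconfluent culture that nobody has disturbed for about forty-eight hours. If it is higher, give the cells longer and try again. Only then plot the fractions and fold changes against concentration and pick your dose, confirming it over the longer exposure you intend to use.

If you change cell line or surface, check the timing yourself. Sample untreated cells at 3, 6, 9 and 24 hours and at your dosing time, in three independent runs, and dose only after any rise has subsided.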